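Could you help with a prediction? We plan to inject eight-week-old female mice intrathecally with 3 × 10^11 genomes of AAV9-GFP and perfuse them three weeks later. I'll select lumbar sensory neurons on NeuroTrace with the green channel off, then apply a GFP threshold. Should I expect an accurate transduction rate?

Your selection assumes that treatment leaves the identifying stain alone. Altered cells can lose such labels and escape counting. Some brain immune cells lacking an actin regulator, for example, lose much of their usual sorting marker, for unknown reasons.

With NeuroTrace as your filter, expect an underestimate, possibly slight, and overlooked damage. At this dose, some of the brightest neurons are NeuroTrace-negative, probably from overexpression stress, while others give way to satellite cell nodules.

After outlining, switch green back on and find missed cells with neuronal shape and a nucleus. Add them to both the positives and the total, and give the rate with and without them. Also grade nodules blind on neighbouring hematoxylin and eosin sections, because no recount retrieves dead neurons.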